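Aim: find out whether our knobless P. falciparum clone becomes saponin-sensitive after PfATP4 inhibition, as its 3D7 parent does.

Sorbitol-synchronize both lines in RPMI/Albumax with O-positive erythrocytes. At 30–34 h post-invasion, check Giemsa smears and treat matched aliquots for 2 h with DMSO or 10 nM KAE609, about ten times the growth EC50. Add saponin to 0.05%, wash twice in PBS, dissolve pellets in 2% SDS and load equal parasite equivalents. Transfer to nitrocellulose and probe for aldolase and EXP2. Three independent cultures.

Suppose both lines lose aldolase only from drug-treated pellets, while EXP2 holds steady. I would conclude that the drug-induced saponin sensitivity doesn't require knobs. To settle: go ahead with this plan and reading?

Aldolase stays in a saponin pellet as long as the parasite plasma membrane retains soluble proteins. Saponin normally opens the erythrocyte and vacuolar membranes while largely sparing that cholesterol-poor membrane, and membrane-associated EXP2 sediments either way. Losing aldolase while keeping EXP2 therefore points to leakage from parasites that you did recover.

Poor recovery or uneven loading should lower both proteins, so steady EXP2 argues against those explanations. Overly harsh saponin, or a clone that is inherently fragile, should also empty the DMSO pellets. Erythrocyte aldolase should mostly leave with the host cytosol in every sample. Stage differences are limited by your smears and matched aliquots, and sorbitol synchronization depends on permeability pathways that do not need knobs.

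The strongest alternative is that KAE609 causes aldolase loss without saponin, since sodium entry swells parasites and can eventually damage them. However, the exposure is only two hours, and saponin sensitivity is already established in the parent you are running alongside. To mislead you, the knobless clone would have to have lost that response and also acquired a separate, rapid, drug-dependent leak giving the same pattern. That seems unlikely. Reduced synthesis is also unlikely to deplete an abundant glycolytic enzyme so quickly.

The clone might carry other changes, such as a larger chromosome 2 deletion around kahrp. Those would complicate a difference between the lines, but matter little when the response is retained. If knobs were required, you would expect its treated pellets to keep their aldolase, which this design would readily show.

Go ahead as planned. Given that result in three cultures, I would be fairly confident that KAE609-induced saponin sensitivity does not require knobs at this stage, dose and exposure time.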